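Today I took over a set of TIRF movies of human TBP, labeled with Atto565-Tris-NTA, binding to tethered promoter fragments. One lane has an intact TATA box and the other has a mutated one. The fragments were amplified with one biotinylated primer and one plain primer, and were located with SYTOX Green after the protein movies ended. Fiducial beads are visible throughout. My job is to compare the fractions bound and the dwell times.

Is there anything at the DNA positions, besides DNA, that could selectively attract the label? That concern arises when a mapping dye is attached while the protein is present. There is a qualitative report of Atto633 interacting with Atto565-Tris-NTA, and because bleaching leaves remnants, the remedy is to cut the dye off at a restriction site before adding protein.

These fragments never had an end dye, and the stain arrived after the last binding event was recorded. It cannot have caused any of them. There is nothing to remove, so I will analyze the movies as usual.

1. I will register the two channels with the beads and correct drift through to the final stained image.
2. I will pick isolated DNA spots, rejecting overlaps and unusually bright ones that may be aggregates.
3. I will measure the offsets between protein and DNA localizations and choose the colocalization radius from their spread.
4. I will detect events using identical intensity and duration thresholds in both lanes, over the same time after injection.
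5. I will apply those rules to DNA-free positions in each lane to estimate ordinary surface sticking. If a fraction b of those positions and a fraction f of DNA positions show an event, the corrected bound fraction is (f − b)/(1 − b), assuming independence.
6. I will build dwell-time distributions, accounting for background events and for visits cut short by the end of the movie. Bleaching or loss of the protein's label can also end a signal, so I will call these apparent lifetimes.
7. I will compare the intact and mutated templates, with uncertainties for each.

If the two turn out similar, I will report weak discrimination under these conditions. TBP does bind nonspecific DNA, and that outcome would give me no reason to rebuild the templates.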